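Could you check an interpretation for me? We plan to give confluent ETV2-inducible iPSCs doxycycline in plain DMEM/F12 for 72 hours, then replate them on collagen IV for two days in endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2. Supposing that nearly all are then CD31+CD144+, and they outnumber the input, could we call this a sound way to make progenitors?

You could call it sound, though the progenitors are the 72-hour cells, and after expansion you should call them endothelial cells. A supplement mixture always makes me read the ingredients, because something included to sustain cells can also hinder a change of identity. Standard B-27 contains insulin, and insulin lowers purity when it is present while ETV2 is converting pluripotent cells. That is one reason to keep Advanced DMEM/F12 out of induction too.

Your B-27, however, arrives after the three days of conversion, which take place in insulin-free medium. For expansion, your recipe is the established one, and should give around 99% purity and roughly four cells per starting stem cell.

Keep the standard B-27 and proceed as planned. Count and stain after the two days on collagen, and report both figures as those of the expanded population.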